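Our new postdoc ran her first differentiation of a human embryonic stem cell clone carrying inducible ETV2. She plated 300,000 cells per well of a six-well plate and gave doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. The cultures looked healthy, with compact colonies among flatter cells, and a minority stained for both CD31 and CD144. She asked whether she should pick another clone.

Mixed cultures like these arise when conditions meant for mesoderm protocols are used with ETV2 alone. Advanced DMEM/F12 supports conversion poorly, partly because it contains insulin, so her clone has not had a fair test. She should seed 1–3 million cells per well, confirm near confluence the next day, rinse, and feed plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours. A responsive clone should then exceed 95% double-positive cells. The dense start matters because she will harvest fewer cells than she plated.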